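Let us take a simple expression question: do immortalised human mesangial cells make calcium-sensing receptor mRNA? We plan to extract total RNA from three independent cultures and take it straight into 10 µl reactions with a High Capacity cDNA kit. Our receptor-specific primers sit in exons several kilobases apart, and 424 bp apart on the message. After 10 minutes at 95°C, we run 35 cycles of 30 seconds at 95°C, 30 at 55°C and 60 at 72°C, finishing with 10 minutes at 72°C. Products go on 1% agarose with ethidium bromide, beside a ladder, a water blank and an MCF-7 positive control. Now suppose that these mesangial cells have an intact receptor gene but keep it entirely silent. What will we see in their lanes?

Let's start inside the cells and follow everything that could become a template. With the gene entirely silent, we have no receptor transcript, spliced or unspliced. Extraction gives us other RNAs and leaves most of the genomic DNA behind, but without DNase we should assume some comes along. Reverse transcription then makes no receptor cDNA, so the only receptor sequence reaching the PCR from these cells is the gene itself.

Could that fool us? Our primers can bind it, but the introns are still there, so the product would be several kilobases long. Ordinary Taq manages roughly a kilobase or two in our 60 seconds. Most strands will stop short of the opposite primer site, and with so little starting DNA we are unlikely to accumulate anything visible. Even if we did, it would run far above 424 bp on 1% agarose. To get the right size from genomic DNA we would need an intronless copy, and we have no reason to suspect one for this receptor.

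What else could reach the gel? Over 35 cycles, unused primers may form dimers, but these run near the front, usually below 100 bp. Stray MCF-7 cDNA or old amplicon would give the right size, but nothing here makes that especially likely, and the water blank checks the shared reagents.

So we expect no 424 bp band in any of the three mesangial lanes, with at most a faint primer haze near the bottom. They should look like the water blank, while MCF-7 shows the 424 bp product. A failed cDNA preparation would also look empty, so we would amplify a housekeeping transcript from the same cDNA before reporting the negative.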